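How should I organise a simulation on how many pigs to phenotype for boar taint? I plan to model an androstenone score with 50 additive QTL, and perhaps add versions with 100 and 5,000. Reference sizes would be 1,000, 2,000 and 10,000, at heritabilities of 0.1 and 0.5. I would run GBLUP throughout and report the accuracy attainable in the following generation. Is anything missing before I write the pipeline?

You are missing a tuned random forest. With 50 additive QTL in a pig-like simulation, it is more accurate than GBLUP, most of all at your two smaller reference sizes and lower heritability. Using GBLUP throughout would understate what a modest phenotyping budget can achieve for your main trait.

I would build the pipeline this way.

1. Keep all three QTL counts, since this factor largely settles which model wins. Cross them with reference size and heritability.
2. Nest the reference sets, so that the 1,000 pigs belong to the 2,000 and those belong to the 10,000.
3. Set aside a replicate for tuning. For each scenario, search over markers per split and minimum node size, using enough trees for stable predictions. Leave this replicate out of the reported results.
4. Fit GBLUP and the forest to exactly the same remaining replicates. BayesB is worth adding, because a sparse linear model may capture the same gain. A residual neural network is worthwhile only at 10,000 animals with 50 or 100 QTL. You can skip support vector regression, which runs slightly behind GBLUP.
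5. In the following generation, correlate predictions with true breeding values and regress true on predicted values.
6. For each scenario, report the slopes and the paired accuracy differences from GBLUP. The standard error of a mean difference is the standard deviation across replicates divided by the square root of their number.

Expect the forest's lead to be gone at 100 QTL. By 5,000 it will have lost roughly 0.1 in accuracy, while GBLUP hardly moves. Forest slopes will be above one, so its predictions need stretching wherever their size matters.

Base your 50-QTL phenotyping recommendation on the model with the best paired result. Among the others, use GBLUP for the 5,000-QTL version and for the small reference sets at 100 QTL.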